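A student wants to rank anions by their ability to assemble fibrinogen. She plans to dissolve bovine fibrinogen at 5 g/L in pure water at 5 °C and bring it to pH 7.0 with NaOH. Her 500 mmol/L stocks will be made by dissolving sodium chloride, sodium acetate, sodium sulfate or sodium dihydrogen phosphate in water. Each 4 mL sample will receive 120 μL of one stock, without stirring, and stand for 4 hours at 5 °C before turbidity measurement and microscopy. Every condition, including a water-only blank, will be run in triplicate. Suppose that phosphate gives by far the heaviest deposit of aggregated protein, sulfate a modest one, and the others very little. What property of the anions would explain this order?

Each addition gives about 15 mmol/L salt. It is tempting to explain the order by anion charge or Hofmeister position, but first we should ask whether the samples remain at the same pH.

Chloride and sulfate stocks are roughly neutral and acetate is mildly alkaline, whereas sodium dihydrogen phosphate is acidic, at about pH 4 to 4.5. The only buffer in the sample is the protein, roughly 15 μmol/L, offering on the order of 1 mmol/L of groups that titrate near neutrality. The phosphate overwhelms this and should lower the pH to roughly 5.5 to 6. That is close to fibrinogen's isoelectric point, where it precipitates readily. The phosphate would also remain mostly singly charged, so multiple charge cannot explain its lead.

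Sulfate's modest effect may reflect stronger screening or binding. To rank the anions, she should adjust every stock to pH 7.0, measure the final pH, compare at matched ionic strength and include an acid-only control.

Phosphate's first place is most likely explained by its stock's acidity, causing isoelectric precipitation, and does not establish a greater ability to assemble fibrinogen.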